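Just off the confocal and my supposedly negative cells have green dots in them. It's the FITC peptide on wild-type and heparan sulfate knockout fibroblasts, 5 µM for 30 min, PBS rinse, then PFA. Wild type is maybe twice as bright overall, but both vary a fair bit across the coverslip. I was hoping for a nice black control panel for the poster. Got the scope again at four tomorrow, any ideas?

Those dots are probably real uptake that doesn't need heparan sulfate. At 5 µM, peptide can enter by fluid-phase endocytosis or bind the chondroitin and dermatan sulfate that your knockouts still make. PBS also leaves stuck peptide behind, which fixation can redistribute, so a twofold difference is quite believable.

For tomorrow, try 0.5, 1 and 5 µM on both lines in two sets. Keep one on ice for 30 minutes and wash with cold PBS only. This shows surface binding and is your best chance of a dark knockout. Incubate the other at 37 °C, then wash three times with about 100 µg/mL heparin to strip surface peptide and show uptake. Image live if possible, doing the cold set straight off the ice. Seed today at matched density, ideally in glass-bottomed dishes. Spin the peptide stock and premix it into medium, since aggregates and uneven addition both cause patchiness.

Look at a no-peptide knockout first. Dots there, especially if they also show in the red channel, mean autofluorescence. Otherwise, a quick z-stack will distinguish vesicles inside from aggregates on top. If some knockout cells stay as bright as wild type even on ice, stain both lines with the anti-heparan sulfate antibody 10E4 in case positive cells are mixed into the knockout culture.

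Set exposure on wild type, pick fields in brightfield and keep acquisition and display settings identical. If the knockout still has dots, show representative panels beside per-cell intensities from five to ten fields. Reduced uptake makes a perfectly good poster result.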